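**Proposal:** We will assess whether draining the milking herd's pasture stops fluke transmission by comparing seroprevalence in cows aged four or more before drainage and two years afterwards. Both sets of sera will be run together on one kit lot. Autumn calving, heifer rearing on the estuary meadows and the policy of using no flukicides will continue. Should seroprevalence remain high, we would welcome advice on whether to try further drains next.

**Review:** Assay drift would be the standard objection, but running the sera together disposes of it.

My concern is that the outcome records a lifetime, whereas the intervention changes one place for two years. A measure with a long memory can stay high after its source has gone, or reflect another source altogether. These cows may carry infections from before drainage or from the estuary, so successful drains could be written off as a failure.

Evidence from a few herds suggests that many untreated cows stay seropositive for years after infection as heifers, probably because a few flukes survive. A mostly positive group therefore wouldn't justify more digging.

The next step should be to establish whether adults are still acquiring infection. Plot numerical ELISA values for second-season heifers, first-lactation cows and the oldest cows, and add faecal tests for the cows. Moderate antibodies that decline with age, with scarce eggs, would suggest carry-over. Then follow seronegative cows on the drained ground from turnout to housing, excluding other grazing. Consider more drains if they seroconvert. If only heifers do, spend the money on heifer control.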